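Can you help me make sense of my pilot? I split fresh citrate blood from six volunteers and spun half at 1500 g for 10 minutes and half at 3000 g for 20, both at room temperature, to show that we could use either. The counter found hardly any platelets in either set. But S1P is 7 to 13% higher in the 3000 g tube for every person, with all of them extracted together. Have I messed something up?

Probably not. The same direction in all six people, extracted together, looks like a real processing effect, so the two spins aren't interchangeable as they stand.

My best bet is the longer, harder spin itself. Once a moderate spin has cleared the platelets from citrate plasma, 2000 g or more for 20 minutes can raise S1P slightly, possibly because tightly packed red cells release it. The mechanism is unproven and the rise may not occur in every lab, so check it against the alternatives.

The 3000 g plasma also spent longer with the cells. Red cells keep releasing S1P at room temperature, and the gap would be larger if those tubes waited for the centrifuge or warmed during the run. The harder spin could also have activated platelets or caused slight haemolysis. Low platelet counts don't exclude either, because released S1P stays behind when the cells pellet.

Check leftover plasma for haemoglobin at 414 nm and for platelet factor 4. A paired rise would suggest haemolysis or platelet release respectively. Then split blood from three or four people three ways: your two original conditions, plus 1500 g for 10 minutes with the plasma left on the cells until the longer spin finishes. Start the spins together if you can. If waiting closes the gap, time is the cause. Otherwise, suspect force or rotor warming.

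For the study, I'd use 1500 g for 10 minutes throughout, with a fixed, short delay and immediate plasma removal. If you need extra platelet clearance, respin the separated plasma, which has no red cells to compress. Should samples already exist from both protocols, include protocol in the analysis, since six pairs give only a rough correction.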